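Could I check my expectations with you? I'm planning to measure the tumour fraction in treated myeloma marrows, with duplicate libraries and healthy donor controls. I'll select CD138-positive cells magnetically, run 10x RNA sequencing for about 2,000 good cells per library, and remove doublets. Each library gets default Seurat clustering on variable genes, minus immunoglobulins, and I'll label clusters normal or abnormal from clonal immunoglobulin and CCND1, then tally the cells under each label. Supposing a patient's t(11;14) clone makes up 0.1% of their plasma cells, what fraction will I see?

You'll almost certainly see 0%, even though the clone is there.

At 0.1% of 2,000 cells, you expect two tumour cells per library, and about one library in seven will have none. Could two cells get their own cluster? Default Seurat builds its graph from 20 nearest neighbours, so nearly all their neighbours will be normal plasma cells, and they'll be absorbed into a normal cluster. That cluster will look polyclonal and essentially CCND1-negative, so you'll count all of it as normal. Misplacing two cells would hardly matter in a marrow full of tumour, but here they are the whole signal. Duplicates won't rescue it, because both will read zero, just like your healthy donors.

I'd call cells individually, using the patient's clonal V(D)J sequence, ideally from the diagnostic sample, with CCND1 as support and the donors to check false positives. You'd also need about 20,000 cells to catch roughly 20 tumour cells. If you only need the fraction, residual disease flow cytometry is easier.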